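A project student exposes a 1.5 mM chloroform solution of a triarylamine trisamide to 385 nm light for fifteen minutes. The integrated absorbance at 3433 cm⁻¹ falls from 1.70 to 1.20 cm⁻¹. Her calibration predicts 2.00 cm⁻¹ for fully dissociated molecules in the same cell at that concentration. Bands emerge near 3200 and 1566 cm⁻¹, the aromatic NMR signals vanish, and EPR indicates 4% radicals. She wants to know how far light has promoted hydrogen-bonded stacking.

Question 1. What can she report from these numbers?

She should use α = 1 − A/(cℓε), where A is the free N–H area, c the total molecular concentration, ℓ the path length and ε the neutral monomer's integrated molar absorptivity. Here cℓε is 2.00 cm⁻¹, giving 15% and 40%. Because oxidation also removes free N–H absorbance, she should write: "Bonding was about 15% initially and at most 40% after exposure, a rise of at most 25 points, with 4% radicals." The true rise could be zero.

Question 2. Can she subtract the 4% and cite the new bands as support for the rest?

She cannot. Radical cations apparently associate with neutral molecules in mixed-valence aggregates, changing the spectra of several times their own number. They could account for the whole change, even if EPR shows them to be localised. These species give the very broad 3200 cm⁻¹ band and the sharp 1566 cm⁻¹ band, and they deplete free C=O at 1683 cm⁻¹ as well. The apparent red shifts therefore do not demonstrate stacking. Nor does the NMR result, since exchange with radicals can wipe out signals.

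Question 3. How should she test for real assembly?

She should split a fresh solution, keep half dark with the same age and thermal history, and measure immediately before irradiating the rest. The control matters because such solutions can assemble spontaneously.

She should then collect spectra throughout exposure and compare normalised curves for N–H loss, the 1566 cm⁻¹ band, absorption near 820 nm and EPR radical content calibrated with TEMPO. Matching curves mean oxidation may explain the loss. They also check the assignments, which rest mainly on kinetics for very few compounds.

A claim of assembly requires growth at 3290 and 1655 cm⁻¹ beyond the control, plus structural support such as small-angle scattering. She should measure promptly because radicals decay, and remember that scattering may overlook small aggregates.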